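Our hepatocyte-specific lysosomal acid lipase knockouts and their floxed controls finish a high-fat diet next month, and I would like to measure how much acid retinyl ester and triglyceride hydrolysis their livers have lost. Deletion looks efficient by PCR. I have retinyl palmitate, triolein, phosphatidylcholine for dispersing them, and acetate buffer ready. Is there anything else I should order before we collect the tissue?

Order phosphatidylinositol and Lalistat 2. Without a negatively charged phospholipid, lysosomal acid lipase is sluggish while other acid lipases keep working, so your knockouts could appear entirely normal.

Disperse each substrate using 45 µM phospholipid, with three moles of phosphatidylcholine per mole of phosphatidylinositol. Subtract the rate with 20 µM Lalistat 2 from the vehicle rate to estimate your enzyme. Plain phosphatidylcholine suits questions about the other lipases.

Try both formulations on a few livers first, because data on residual activity are sparse and hepatocytes may acquire enzyme from other cells.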